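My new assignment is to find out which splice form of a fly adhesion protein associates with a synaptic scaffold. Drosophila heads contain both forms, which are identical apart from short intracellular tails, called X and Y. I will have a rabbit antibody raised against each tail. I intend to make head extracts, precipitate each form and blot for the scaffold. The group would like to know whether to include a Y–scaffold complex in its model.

Knowing which peptide went into the rabbit doesn't tell me everything the antibody will collect from an extract. In human lysates, the LAMP2B tail antibody ab18529 also collects substantial LAMP2A, which likely accounts for the traces of CD63 and Alix in its pulldowns. Whether our fly antibody does anything comparable is something I need to check. A weak scaffold band with anti-Y beside a strong one with anti-X would be especially easy to misread.

So the blot that counts is for X in the anti-Y eluate. I'll give anti-X, anti-Y and matched rabbit IgG equal amounts of one extract, then probe input and eluates for the scaffold and specifically for X. Detecting the shared ectodomain would lump the forms together.

Should X rise above the IgG level, I have a mixture. My first attempt at sorting it out would use flies lacking only X, provided Y and the scaffold persist in their extracts. With mixed capture and scaffold in both pulldowns, I'll keep the Y complex out of the model until the scaffold comes down above background without X.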